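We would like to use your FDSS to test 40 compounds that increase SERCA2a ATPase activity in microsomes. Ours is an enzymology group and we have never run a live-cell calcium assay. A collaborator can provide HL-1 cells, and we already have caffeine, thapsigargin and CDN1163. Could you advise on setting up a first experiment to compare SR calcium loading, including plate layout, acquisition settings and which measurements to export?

I'd start with a controls-only pilot, then test the 40 compounds once you can reliably detect increased loading. The readout is the calcium released by a rapid caffeine addition.

1. Ask your collaborator to seed black, clear-bottom 96-well plates coated with gelatin and fibronectin, at about 40,000 cells per well in supplemented Claycomb medium. Use them at confluence, usually two to three days later.

2. Load with 2 to 4 µM Cal-520 AM and 0.02% Pluronic for 60 minutes at 37°C. Wash gently into 100 µL of HBSS containing calcium and 20 mM HEPES.

3. For the pilot, distribute vehicle, CDN1163 at 1, 3, 10 and 30 µM, and 1 µM thapsigargin across the plate. Incubate for 30 minutes with matched DMSO, ideally 0.3% or less. Give some vehicle wells buffer instead of caffeine to measure the addition artifact.

4. Read at about 480 nm excitation and 540 nm emission, at 5 frames per second, with exposure set to keep peaks unsaturated. Record 20 seconds of baseline, add 33 µL of 40 mM caffeine at about 50 µL/s, and continue for three minutes. High CDN1163 doses can stretch the decay half-time in HL-1s from seconds to nearly a minute, so check those pilot wells before shortening the read. Dissolve caffeine in assay buffer, match its temperature to the plate, and check afterward that the cells stayed attached.

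5. For the screen, use 40 compounds in duplicate with eight vehicle, four CDN1163 and four thapsigargin wells. Run one plate at 1 µM and another at 10 µM, on three separate days with positions shuffled.

6. Export raw traces, baseline, peak ΔF/F0, time to peak, area and decay half-time. Rank on peak relative to vehicle, since area and decay also reflect extrusion from the cell. Flag markedly slow decay, which suggests a separate effect, possibly on the sodium/calcium exchanger, and may inflate the peak. For that reason, use CDN1163 to confirm that the plate responds, but not as a 100% standard. A raised baseline flags fluorescence or toxicity.

Thapsigargin should nearly abolish the response, but CDN1163's effect on the peak may be modest. If you see none, try a two-hour incubation and recheck the decay, or empty the stores with caffeine, wash, and rechallenge after a short refill, which depends more directly on SERCA rate. Inactive compounds may simply enter cells poorly.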